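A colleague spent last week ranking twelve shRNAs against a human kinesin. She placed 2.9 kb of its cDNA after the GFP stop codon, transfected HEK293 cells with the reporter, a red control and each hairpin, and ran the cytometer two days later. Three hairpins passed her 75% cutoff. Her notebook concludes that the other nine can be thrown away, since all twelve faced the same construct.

**Review:** Keep those nine. Inserts this long can hide good knockdown, and sites farther from GFP tend to score worse, so a common construct can still misorder hairpins. Divide the cDNA into pieces of about 400–650 bp, keeping sites near the junction, and clone each separately just after the GFP stop codon. Retest all twelve against their matching pieces, normalising green to red and to each piece's own empty-vector control. That size is only a working range, so verify the winners on the native kinesin message.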